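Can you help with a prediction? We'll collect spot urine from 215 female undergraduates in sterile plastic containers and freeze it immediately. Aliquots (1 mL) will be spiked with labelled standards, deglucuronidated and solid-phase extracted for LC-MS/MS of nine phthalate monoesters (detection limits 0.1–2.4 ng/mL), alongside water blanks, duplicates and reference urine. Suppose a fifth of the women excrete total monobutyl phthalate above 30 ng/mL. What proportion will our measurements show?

The containers deserve a thought, since plastics can shed phthalates. What they shed, however, is mainly the parent diester, and you are measuring the monoester. Sterile urine cups are usually polypropylene or polyethylene, which need no phthalate plasticiser, and urine has little esterase activity, especially when frozen. Adding even 5 ng/mL to a 50 mL specimen would require 250 ng of monobutyl phthalate, or roughly 3 μg of diester at a generous 10% conversion. I would expect contamination below roughly 1 ng/mL, which would reclassify only a few borderline women.

Deglucuronidation also needs to finish, since most of this metabolite is conjugated. At 30 ng/mL, your aliquot holds only about 0.14 nmol, which a standard enzyme dose handles comfortably within the usual hour or two, even with competing urinary glucuronides. The usual E. coli enzyme also lacks the lipase activity that could convert stray diester. Your threshold is at least twelve times the detection limit, and labelled standards correct for extraction losses and ion suppression.

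You should therefore find about 20%, or roughly 43 of the 215 women, above 30 ng/mL, with assay imprecision moving a few across the line in either direction.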